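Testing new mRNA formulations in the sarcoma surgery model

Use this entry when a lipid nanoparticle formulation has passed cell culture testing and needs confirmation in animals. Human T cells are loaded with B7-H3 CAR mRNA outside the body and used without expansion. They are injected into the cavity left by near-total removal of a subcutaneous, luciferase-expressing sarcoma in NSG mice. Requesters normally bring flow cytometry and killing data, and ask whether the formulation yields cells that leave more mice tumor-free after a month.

1. **Base the decision on tumor burden during days 2–8.** Acquire a postoperative baseline, image every second day, and subtract each mouse's baseline log signal from its later log signals. Compare these changes with same-donor mock cells. Transient CAR activity comes early, whereas regression without a CAR tends to start around day 8. By one month, unexpanded mock cells may have cleared 80–100% of tumors, even if they barely kill in culture. A good formulation would then look useless, so record remission only as a secondary outcome.

2. **Discuss a five-day expansion with the requester.** Briefly expanded cells tend to cause fewer background remissions, although about half the controls may still clear. They also tend to cause less graft-versus-host disease, which can otherwise cost you responding animals. Prepare all T cell groups alike.

3. **Plan four arms.** Use targeted CAR, irrelevant CAR in the same nanoparticles, mock cells and saline. Credit the formulation only if the targeted cells separate early from both cellular controls, because donor T cells alone can outperform saline.

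4. **Enroll by postoperative signal.** Set the imaging cutoff in advance and aim to remove about nine tenths of the tumor. Remnant size strongly affects outcome, and removing only three quarters may leave too much for any group to clear.

5. **Run a pilot for each donor, then fix the window.** Record the duration of CAR expression, the onset of mock regression and the standard deviation σ of the change in log signal. The guidance above rests on sparse glioblastoma evidence, and the early window is supported only for two doses of expanded cells. Sarcoma, nanoparticles, unexpanded cells or a single dose could shift it.

6. **Calculate group size from the pilot.** For a difference Δ in log change, allow 16(σ/Δ)² + 1 mice per arm for 80% power at two-sided 5% significance. A difference of one standard deviation needs 17, whereas separating remission rates of 85% and 95% needs about 140.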